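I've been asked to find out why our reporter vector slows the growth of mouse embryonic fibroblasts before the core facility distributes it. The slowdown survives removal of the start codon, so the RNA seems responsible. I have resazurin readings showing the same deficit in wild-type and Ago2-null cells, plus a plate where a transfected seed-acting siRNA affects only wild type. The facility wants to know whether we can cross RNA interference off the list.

I can't cross it off yet. The reporter RNA is made continuously inside the cell, whereas the control arrived by transfection. Without Ago2, a transfected siRNA can fail while expressed hairpins carry on, perhaps using the remaining Argonautes. Results from different labs conflict, and I shouldn't assume the answer for mouse fibroblasts, so I'll test it directly.

I need two shRNAs known to slow mouse cells through their seeds, plus a scrambled one. They'll get a comparable vector and the reporter's selection and assay day. After checking expression, I'll divide each resazurin signal by its negative control's signal in the same genotype.

If the null cells escape both hairpins but still suffer from the reporter, that counts against interference. If the hairpins still work, I'll tell the facility only that Ago2 isn't needed and that the mechanism is open. I would then remove Ago1 and Ago3 too, retest the hairpins and measure Ago4 before trusting that line.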